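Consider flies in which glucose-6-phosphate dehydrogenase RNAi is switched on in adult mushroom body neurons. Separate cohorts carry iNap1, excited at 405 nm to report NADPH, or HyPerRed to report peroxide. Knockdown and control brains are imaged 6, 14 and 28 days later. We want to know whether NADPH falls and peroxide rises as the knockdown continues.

Write the measured fluorescence as F = B + A × f, where B is background, A is the amount of functional sensor, and f is its analyte-dependent brightness. Comparing knockdown (k) with control (c) gives

(Fk − B)/(Fc − B) = (Ak/Ac) × (fk/fc).

The usual comparison assumes Ak = Ac. Yet sustained redox disruption can reduce A more than age alone does, so age matching does not cancel it. As Ak approaches zero, F approaches B at any peroxide level. Stress acting through f should dim iNap1 and brighten HyPerRed, whereas loss of A dims both.

The procedure follows from these terms. Obtain B from sensorless brains. Then force f to change in every genotype at every age, using cumene hydroperoxide followed by NADPH for iNap1, and peroxide followed by pyruvate for HyPerRed. Since ΔF = A × Δf, a response demonstrates working sensor. Compare only ages where all groups are visible and respond, counting dark brains as unmeasurable.

Late ages also need a quantity without A, such as 4-hydroxynonenal staining divided by N-cadherin staining, which reports lipid damage. The loss of A is little studied, so no assumed decay curve can replace these tests.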